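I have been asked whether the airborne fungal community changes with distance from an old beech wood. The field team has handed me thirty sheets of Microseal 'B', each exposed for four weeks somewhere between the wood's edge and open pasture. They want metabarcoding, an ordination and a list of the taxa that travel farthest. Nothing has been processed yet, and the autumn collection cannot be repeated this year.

Most people would start by washing the spores off with ethanol or acetone, evaporating the wash and extracting what remains. That can leave nothing amplifiable, and my ordination would then describe little more than reagent contamination. I need the film present during lysis, where recovery is roughly as good as from a plain spore suspension. This brand's glue tolerates beating, which is essential.

I will take several 3 × 1 cm cuttings from each sheet to allow for patchiness. Each will be bent until just its edges meet and placed in a PowerSoil Pro tube with 800 µL of lysis buffer. The tubes get two rounds at 4.5 m/s, each comprising three 45-second bursts separated by 15 seconds and followed by ice. I will then purify and elute in about 36 µL.

Before cutting anything irreplaceable, I will dry tenfold spore dilutions onto spare film overnight and extract them beside matching film-free aliquots, clean film and reagent blanks. I want a film to no-film copy ratio near one. Evidence covers few species, so I cannot assume every taxon recovers equally.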